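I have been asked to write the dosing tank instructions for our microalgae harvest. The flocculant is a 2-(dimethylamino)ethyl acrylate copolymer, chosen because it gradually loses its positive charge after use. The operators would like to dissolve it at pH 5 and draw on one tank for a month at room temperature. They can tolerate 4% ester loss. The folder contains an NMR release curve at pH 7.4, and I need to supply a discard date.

These esters sit among amino groups, and their hydrolysis does not track bulk hydroxide. Acidifying to pH 5 should buy me roughly sevenfold initially and twentyfold later, far short of the 250-fold that hydroxide scaling promises. The fast first phase matters most with so small an allowance. My budget is −ln(0.96) = 0.041, less any existing hydrolysis. Dividing by a provisional initial rate of 0.016 per day at 22 °C gives about two and a half days. Before allowing longer, I will measure early and late rates separately in the actual tank solution.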